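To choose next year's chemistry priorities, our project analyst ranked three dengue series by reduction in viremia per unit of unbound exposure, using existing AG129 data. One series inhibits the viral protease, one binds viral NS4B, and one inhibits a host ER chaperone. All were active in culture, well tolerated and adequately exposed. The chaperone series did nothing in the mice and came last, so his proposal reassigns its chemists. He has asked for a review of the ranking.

Most reviewers would start by refitting the exposure-response curves and putting error bars on the ranks. That would leave the main uncertainty untouched. AG129 mice cannot sense type I or II interferon, which matters less for the two direct-acting series but could erase the effect of a host-directed one. A chaperone inhibitor may need interferon even though nothing in its known mechanism says so. I would do the following before moving staff, with the first three steps taking priority.

1. Culture bone marrow-derived macrophages from AG129 and wild-type mice. Infect them in parallel with vehicle or nontoxic levels of the best chaperone inhibitor, and assay viral RNA and infectious titer.

2. Confirm that untreated wild-type cells produce enough virus to expose an effect. Compute log10(vehicle titer / treated titer) separately for each genotype, as their baselines can differ, and test the genotype-by-treatment interaction.

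3. Revise the table accordingly. If the compound works in both, last place is credible. If it works in neither, suspect an effect limited to other cell types. If it works only in wild-type cells, remove the rank and enter "unresolved in vivo."

4. Trace any genotype difference using receptor-blocking antibodies or knockouts on a matched background. AG129 and C57BL/6 mice differ in more than their receptors.

5. Look for dengue inhibition in primary human cells, since ordinary mice clear this virus quickly. An immunocompetent model of another sensitive virus can show that the regimen works in animals, but cannot establish dengue efficacy.

6. Probe the mechanism by relieving ER stress with 4-phenylbutyrate. Include that agent alone, because any protection it gives could conceal reversal.

Support for this concern is limited, and interferon dependence should not be assumed for our series until these checks are done. An unresolved entry earns the series further testing, but gives no grounds to promote it above the others.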